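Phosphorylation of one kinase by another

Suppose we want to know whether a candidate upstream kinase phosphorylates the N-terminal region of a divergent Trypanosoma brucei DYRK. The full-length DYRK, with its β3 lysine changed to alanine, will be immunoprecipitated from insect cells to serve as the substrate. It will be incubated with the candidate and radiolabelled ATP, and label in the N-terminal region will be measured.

Most people would first run the reaction and credit all the label to the upstream enzyme. However, at least one divergent T. brucei DYRK, prepared this way, retains roughly half its activity on a generic substrate after this substitution. The intended substrate might therefore label itself. The mutant's dominant, knockout-like effect in parasites is no reassurance, since several much weaker mutants lack that effect.

Begin by assaying the lysine mutant, wild type and a mock purification without the upstream enzyme. Match DYRK amounts by blot, stay within the linear range, and use the ATP concentration intended for the main reaction. Keep the mutant if it lies near mock while wild type lies well above.

If it clearly exceeds mock, test a fresh preparation beside catalytic-aspartate and activation-loop mutants. Should all remain high, improve the purification, because another kinase may be coming down with them. Use as the substrate a well-expressed mutant that measures near background, and include a lane containing that mutant alone.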